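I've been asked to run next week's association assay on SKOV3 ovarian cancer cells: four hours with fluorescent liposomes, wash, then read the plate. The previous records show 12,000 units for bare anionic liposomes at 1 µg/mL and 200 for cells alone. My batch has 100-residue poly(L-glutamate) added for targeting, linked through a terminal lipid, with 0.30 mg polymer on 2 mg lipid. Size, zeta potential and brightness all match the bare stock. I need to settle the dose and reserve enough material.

The terminal linkage is what catches my eye, especially at this loading. Dividing 0.30 by 2 gives 0.15 weight equivalents, about the most a liposome can carry before discs or micelles form. So I have a dense graft, which probably behaves like a hydrated brush and keeps the membrane away from cells. Even anchors several nanometres apart wouldn't reassure me, since these chains can span the gaps.

That means I can't treat 12,000 as my worst case, however well the particles match. My starting guess for relative association, r, should be 0.1. The roughly tenfold gain one might hope for belongs to poly(L-glutamate) adsorbed over poly(L-arginine). I wouldn't assume a loss for every graft, either, since anchored hyaluronan can help liposomes enter CD44-rich liver cancer cells.

At the old dose, I predict background plus r times the net bare signal: 200 + 0.1 × (12,000 − 200) = 1,380. To regain the old reading I'd need about 1/r times the dose, or 10 µg/mL. I'll reserve ten times the usual lipid, with a separate allowance for a pilot.

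How far do I trust that? The tenfold figures rest on just one ovarian line, the brush is an interpretation, and compensating with dose assumes I stay below saturation. I need my own r.

The first plate will have cells alone, bare liposomes at 1 µg/mL, and grafted liposomes at 1, 3, 10 and 20 µg/mL. I'll subtract autofluorescence, correct for any brightness difference, and divide by dose. The grafted-to-bare ratio across the linear portion gives r. Then I'll interpolate the working concentration, accepting it only if viability holds and washed cell-free wells stay dim.

If the response levels off too low, I'll propose bare or layered particles. Either way, I'll report association, because this readout combines surface binding and uptake.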